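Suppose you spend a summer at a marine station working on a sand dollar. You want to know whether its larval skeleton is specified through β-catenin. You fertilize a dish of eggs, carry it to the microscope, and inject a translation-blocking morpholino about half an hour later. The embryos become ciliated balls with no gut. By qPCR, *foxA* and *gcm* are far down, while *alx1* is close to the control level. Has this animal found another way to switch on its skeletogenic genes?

Ordinarily we take a strong phenotype as proof of knockdown and call any unchanged gene independent. But a morpholino spares protein already made, and you gave these embryos half an hour to make some. In the urchin *Paracentrotus lividus*, fertilization triggers a burst of β-catenin translation, and about 20 minutes of it activates skeletogenic genes to roughly control levels. Block before fertilization and that expression disappears. The embryos are animalized either way, because endoderm needs hours of production.

So here is what you do. First, and above all, inject unfertilized eggs and then add sperm. Raise them beside controls and siblings blocked later.

Second, if you want the timing, load eggs with morpholino paired to a complementary photocleavable oligonucleotide. Free it with 365 nm light before fertilization, minutes afterward, and at intervals through blastula stages.

Third, check that tool. Release before fertilization must mimic the plain morpholino and silence a reporter bearing the target site. Keep irradiated uninjected embryos, and injected ones left unlit, some of which may gastrulate late.

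Fourth, sample late blastulae and mesenchyme blastulae, so that you can tell activation from maintenance.

Fifth, measure several lineages. A drop of more than twofold in *foxA* and *gcm* tells you that the morpholino works even where *alx1* holds steady.

Sixth, do in situ hybridization, since a normal transcript total can hide patchy cells that never leave the epithelium.

Now read the result. If *alx1* is lost only with the earliest block, it depends on β-catenin and brief production suffices. The earliest release that gives normal expression puts an upper bound on the production time needed. It does not tell you how long the protein acts.

Remember that the 20 minutes rests on limited data from one species, so your sand dollar needs its own calibration. With only the half-hour injection, your question remains open.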